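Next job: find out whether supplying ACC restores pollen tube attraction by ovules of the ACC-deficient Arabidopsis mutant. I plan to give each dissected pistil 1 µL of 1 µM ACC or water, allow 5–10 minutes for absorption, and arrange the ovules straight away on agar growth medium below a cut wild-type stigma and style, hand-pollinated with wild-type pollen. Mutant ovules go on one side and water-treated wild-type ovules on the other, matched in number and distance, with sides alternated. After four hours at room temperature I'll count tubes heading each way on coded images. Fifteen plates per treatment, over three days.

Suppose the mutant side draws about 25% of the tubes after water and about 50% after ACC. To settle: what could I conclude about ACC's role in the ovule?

Let's start with the numbers. Equally attractive ovules should split the tubes evenly, so going from 25% to 50% takes us from a threefold disadvantage to roughly wild-type performance. The pollen, stigma and style are wild type throughout, which places the original defect on the ovule side.

Could carried-over ACC attract tubes directly? We apply only one picomole per pistil, transfer a fraction with the ovules, and let it diffuse through agar for hours while the tubes cross the style. Even the whole dose spread through 100 µL would be just 10 nM. A lasting directional cue is unlikely, and ACC-treated wild-type ovules set against water-treated ones would check it.

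We also need to remember that ovules can convert ACC to ethylene. Four hours is enough for that, which limits our claim about mechanism but leaves the rescue intact.

So we can conclude that supplying ACC restores attraction within hours, supporting a role for ACC supply in the ovule's ability to attract tubes and arguing against an irreversible developmental defect. To claim that ACC itself is the signal, we would need rescue to persist with ethylene perception blocked, for example by 1-MCP, and ethylene alone to fail to rescue.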